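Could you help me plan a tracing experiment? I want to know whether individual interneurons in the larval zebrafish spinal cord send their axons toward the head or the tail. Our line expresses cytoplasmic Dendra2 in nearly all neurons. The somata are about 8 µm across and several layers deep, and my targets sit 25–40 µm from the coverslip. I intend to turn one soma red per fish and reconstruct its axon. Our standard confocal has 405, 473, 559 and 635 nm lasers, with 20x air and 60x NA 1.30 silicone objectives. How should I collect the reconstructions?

Your reconstructions depend on there being exactly one red soma. Light at 405 nm converts Dendra2 throughout its illumination cone, even at low power, so cells above and below your target would contribute red axons that you could misassign.

Use primed conversion. Blue light creates an intermediate lasting milliseconds, and red light converts it. The need for both probably explains why conversion concentrates at the focus. With visible red light and a high numerical aperture, you need no beam-separating optics.

1. Choose the NA 1.30 objective. This matters greatly, because near NA 1.05 the converted zone is about three times as thick.
2. Mount the cord close to the glass. Expect a zone about 4 µm thick at 20 µm depth and 8 µm at 50 µm, so favor your shallower targets.
3. Measure power at the sample. Set 473 nm to 2–4 µW and 635 nm to 1–2 mW, a ratio near 1:500.
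4. Select the fastest scan, about 2 µs per pixel, since slower scanning widens the zone.
5. Focus on the soma's center and draw a circle 4–5 µm across inside it. Scan with both lasers on simultaneously for several seconds to a minute, checking with 559 nm between bouts.
6. If the red is faint, scan longer or repeat after half an hour. Do not increase the blue, which bleaches Dendra2. Use spare larvae to find the shortest exposure that lets you see the axon.
7. Collect a z-stack and inspect side views. Exclude any fish with a second red soma.
8. Wait 2–4 hours for red protein to fill the neurites, then image overlapping stacks and trace outward from the soma.

These widths come from gels, and evidence in living tissue is limited, so record how often you get a single cell and check that it stays healthy.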